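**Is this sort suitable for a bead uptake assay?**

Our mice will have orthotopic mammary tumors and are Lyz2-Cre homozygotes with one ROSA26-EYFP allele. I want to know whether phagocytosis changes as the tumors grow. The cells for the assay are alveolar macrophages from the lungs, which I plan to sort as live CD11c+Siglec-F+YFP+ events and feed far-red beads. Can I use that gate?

**Best answer:** This reporter's coverage depends on cell type and location. Losses arise inside the tumor, where one mammary model shows labeling in about half of monocytes and macrophages and, in stabilized β-catenin carriers, only a fifth or so of neutrophils, less than in lung.

You are collecting alveolar macrophages, which are almost all labeled in that same model, so requiring YFP costs few cells. Percentages vary among labs, so glance at yours within the CD11c+Siglec-F+ gate during ordinary sorter setup. Go ahead with the gate you have.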